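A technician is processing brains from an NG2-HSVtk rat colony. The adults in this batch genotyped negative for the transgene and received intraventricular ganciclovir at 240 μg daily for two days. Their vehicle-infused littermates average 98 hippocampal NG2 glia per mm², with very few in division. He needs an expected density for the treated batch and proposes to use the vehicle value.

**1. Which detail decides the prediction?**
These rats lack the transgene. Without HSVtk, cells activate very little ganciclovir, so even the dividing NG2 glia should largely be spared.

**2. When would this schedule empty the hippocampus of NG2 glia?**
In carriers, the drug kills the few dividing cells, and their neighbors start dividing to replace them while it is still present. That cycle probably explains why losses reach roughly 85% in a day and exceed 99% in two. Here there is no initial wave of killing to set it off.

**3. What should he write down, and how should he confirm it?**
He should multiply control density by a surviving fraction of about one, giving 98 cells per mm² as proposed. He should then count cells carrying both NG2 and Olig2, comparing each hemisphere with the matching side in vehicle animals. Experience with this system is mixed across labs, so the count is worth doing. A large deficit would call for repeat genotyping and a check for nonspecific damage.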